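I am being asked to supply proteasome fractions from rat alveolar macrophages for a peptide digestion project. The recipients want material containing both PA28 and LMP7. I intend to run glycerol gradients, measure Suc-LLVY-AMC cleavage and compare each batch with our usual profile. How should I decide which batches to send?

Normal cleavage can persist without PA28, as it does on mouse marrow macrophage gradients, however strongly PA28 activates purified cores. LMP7 loss lowers that gradient signal with cores preserved, but findings are mixed across labs, extending to normal or much higher activity in other preparations.

I can't assume either pattern for rat cells. To check, I'd need repeated, equal-protein comparisons of wild-type and blot-verified knockout rat material. Meanwhile, a familiar profile certifies neither protein. I'll blot the fractions for both and send only batches that contain them.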